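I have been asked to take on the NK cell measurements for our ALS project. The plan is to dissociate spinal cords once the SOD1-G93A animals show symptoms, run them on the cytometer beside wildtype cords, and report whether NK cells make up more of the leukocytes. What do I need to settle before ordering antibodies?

Events land in a CD45+CD3−NK1.1+ gate through fluorescence, whatever their lineage. In symptomatic cords of this model, microglia and other myeloid cells showing NK1.1 signal are commoner than in wildtype, on one panel at any rate. Findings vary by lab, so I need to see what my gate holds.

I'll backgate both groups and drop any microglia (CD45-intermediate CX3CR1+) or CD45-high F4/80+ cells. Dropping everything CD11b+ would cost me mature NK cells. What remains must also show NKp46 or CD49b. I'm adding CX3CR1, F4/80 and NKp46 to the order.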